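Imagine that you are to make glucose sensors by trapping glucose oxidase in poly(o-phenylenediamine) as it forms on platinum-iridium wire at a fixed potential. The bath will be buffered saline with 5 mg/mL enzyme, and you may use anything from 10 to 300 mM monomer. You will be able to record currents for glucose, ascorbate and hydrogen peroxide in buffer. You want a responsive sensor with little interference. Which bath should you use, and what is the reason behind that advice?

**Question 1. Where should you start, and why won't an ascorbate barrier test settle the choice?**

Start at 300 mM monomer, growing the film for 15 minutes at +0.7 V versus saturated calomel. Expect glucose sensitivity to be about 50-fold lower at 10 mM. Either film blocks over 99% of the ascorbate current, so a barrier test accepts a sensor whose interference relative to glucose is at least 50 times worse. If materials are scarce, reduce the enzyme to 1 mg/mL at 300 mM. Sensitivity and selectivity stay about the same, though maximum current falls by roughly a quarter.

**Question 2. Why does dilute monomer give a weaker sensor, and how well is that understood?**

The cause is unsettled. Films from dilute monomer have a much lower maximum glucose current and a higher apparent Michaelis constant, but these properties don't identify a mechanism. The films may contain less active enzyme, with polymer hindering glucose from reaching it. They might instead hold a similar amount but bury it, or detect its peroxide poorly. The advice rests on how the sensors perform and doesn't depend on any of these explanations.

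**Question 3. How do you confirm the choice at your own bench?**

Results differ between labs, and the reverse trend has been reported with flow-injection measurement. Make several electrodes at 300 mM and several at the concentration you would otherwise use, changing nothing else. Fit each glucose calibration slope, and divide each electrode's 1 mM ascorbate current by its 1 mM glucose current. A lower ratio is better.

If one group is weak, divide each electrode's glucose slope by its peroxide slope. Compare the groups, since even good sensors reach only about 2%. A lower value in the weak group points to the enzyme layer, and a similar one points to peroxide detection.

Adopt 300 mM if its slopes and interference ratios are clearly better, and otherwise keep your own concentration.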